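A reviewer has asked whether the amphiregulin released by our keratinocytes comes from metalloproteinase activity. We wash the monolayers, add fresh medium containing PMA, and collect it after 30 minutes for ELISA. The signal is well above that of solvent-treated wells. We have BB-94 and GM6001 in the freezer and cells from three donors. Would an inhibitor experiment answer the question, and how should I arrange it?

Yes, an inhibitor experiment suits this question. These compounds can mislead when a protein accumulates over days in unstimulated cultures, where ADAM17-dependent shedding may persist despite treatment and stable knockdown is needed to decide. You collect for 30 minutes after PMA. That is acute, stimulated shedding, for which both drugs remain useful, so proceed in the ordinary way.

1. Seed equal numbers of cells from each donor. Assign wells to vehicle, 10 µM BB-94 or 50 µM GM6001, each with and without PMA. Keep the final DMSO concentration identical throughout.
2. Pretreat with inhibitor or vehicle for about 30 minutes.
3. Wash the monolayers to remove previously released amphiregulin. Add fresh medium containing the same inhibitor or vehicle, together with your usual PMA dose or its solvent.
4. Collect at 30 minutes, chill the medium, and spin out any detached cells.
5. Check viability and count the cells, so that damage or unequal seeding cannot explain a difference.
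6. Run the ELISA within its standard range. Include a standard spiked with each drug to check for assay interference, and normalize the sample readings to cell number.
7. For each treatment, subtract release without PMA from release with PMA. Calculate fractional inhibition as 1 − (induced release with drug ÷ induced release with vehicle). Treat donors as the biological replicates, and show their individual values with the mean and confidence interval.

If both compounds remove most of the induced signal in healthy cells, tell the reviewer that PMA-induced amphiregulin release requires metalloproteinase activity. If neither does, check the stocks against a known acute shedding response before considering other routes of release. Word the conclusion at the level of the enzyme class, since both drugs inhibit many metalloproteinases. That is what the reviewer asked, and this experiment is enough to answer it.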